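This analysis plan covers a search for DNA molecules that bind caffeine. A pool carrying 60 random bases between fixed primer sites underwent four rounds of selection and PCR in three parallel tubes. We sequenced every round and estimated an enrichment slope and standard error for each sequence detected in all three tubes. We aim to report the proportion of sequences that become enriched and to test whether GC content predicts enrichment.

Distinct sequences can descend from one molecule. PCR mutants can pass read filters and appear in every tube, so counting them separately skews the proportion and overstates precision.

We will therefore first compute pairwise edit distances and form families by single-linkage clustering, choosing a cutoff where membership is stable. Each family's representative will be its member with the smallest standard error. The proportion and its binomial interval will use significantly enriched representatives out of all detected families. The GC regression will include family as a random effect.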